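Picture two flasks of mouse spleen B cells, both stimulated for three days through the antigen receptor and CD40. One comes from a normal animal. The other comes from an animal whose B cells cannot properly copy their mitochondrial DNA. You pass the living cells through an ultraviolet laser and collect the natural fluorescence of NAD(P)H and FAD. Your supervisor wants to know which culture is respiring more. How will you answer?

Start by calculating FAD/(NAD(P)H+FAD) from the median intensities. You have learned that blocking respiration makes NADH pile up, so you probably expect the mutant to score lower. With a drug added minutes ago, you would be right. But normal B cells gain NAD(P)H as they activate, and these mutants can forgo almost all of that gain while their FAD holds steady or rises. The culture respiring less can therefore score higher.

To interpret the number, you need three things. First, run resting cells of each genotype, so that a missing gain becomes visible. Second, control the fuel, because glucose raises NAD(P)H and may do so more in mutants. Allow parallel aliquots 45–60 minutes with and without it, and acquire at one temperature. Third, and most decisively, add oligomycin, titrated around 10 µM, and watch until NAD(P)H settles. Respiring cells brighten. Cells with little respiration to inhibit scarcely move.

Not every laboratory sees this reversal, and the evidence is slim, so test your interpretation by measuring how much oxygen your cultures use.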